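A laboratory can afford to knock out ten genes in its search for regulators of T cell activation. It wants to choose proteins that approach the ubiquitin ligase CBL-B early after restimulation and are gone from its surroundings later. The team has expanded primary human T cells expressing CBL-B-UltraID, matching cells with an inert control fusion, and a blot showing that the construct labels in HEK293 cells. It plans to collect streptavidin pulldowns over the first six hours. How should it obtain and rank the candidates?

Most people would give 50 µM biotin for 10 minutes at each time point and rank the changes. In these cells, that may amount to ranking background.

To see why, approximate a protein's recovered signal as S = B + k × P × t. Here B is background, P is its average proximity to the bait, t is labeling time, and k is the labeling rate at the available biotin concentration. Only the second term reports location. In expanded primary T cells, the usual pulse can leave that term undetectable, possibly because carboxylases compete for biotin. An early-to-late ratio then reduces to B(early)/B(late), and the knockouts get chosen for irrelevant reasons.

The remedy is to increase both dose and time. However, a 16-hour incubation merges early and late neighbors, so this question needs 500 µM biotin in windows of about 2 hours.

1. Use cells transduced at about 20% and sorted. Maintain normal biotin-containing medium, because lowering B by deprivation can stress them.

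2. Pilot 50 and 500 µM aqueous biotin for 2 and 16 hours at 37°C. Include the inert fusion, untransduced cells and unsupplemented samples. This check matters because the minimum time and the separate effects of dose and duration remain uncertain.

3. Require a bait-specific pattern clearly above B at 2 hours, trying 3 if necessary, with viability, CD69 and cytokines unaltered.

4. Restimulate separate bait and control cultures, labeling during hours 0–2, 2–4 or 4–6. Wash extensively and lyse as each window closes.

5. Quantify pulldowns and total lysates, since activation also changes how much of each protein exists.

6. For each window, calculate E = log2(bait signal/control signal). Rank proteins enriched early by E(early) − E(late), and flag changes that simply track abundance.

7. Confirm that known partners appear, repeat the screen, and choose the ten genes from candidates that recur.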